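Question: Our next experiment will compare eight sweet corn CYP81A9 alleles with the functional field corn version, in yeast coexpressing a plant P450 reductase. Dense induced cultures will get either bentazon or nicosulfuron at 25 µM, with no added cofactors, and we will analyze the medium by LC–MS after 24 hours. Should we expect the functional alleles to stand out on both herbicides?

Best answer: Many would query the missing NADPH, but you are using living cells, which make their own.

What concerns me is that two different molecules must each cross into a cell before being tested. If one crosses badly, good and bad enzymes give the same flat trace, while the other molecule's success makes the whole experiment look sound.

Expect bentazon to reveal the alleles that can hydroxylate it. Nicosulfuron may give no detectable product from any, including your functional reference. Poor uptake is the probable cause, though it hasn't been measured, and nobody can promise that different feeding would help. You could mistake this for a loss of activity specific to nicosulfuron.

Move that half of the experiment to microsomes. Combine 250 µg protein, 200 µM nicosulfuron and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, for 20 minutes at 28 °C. Score negatives only when the reference gives nicosulfuron product above empty-vector and no-NADPH controls. Don't carry that preference over to pinoxaden or clodinafop, which can show product only in cells. For substrates unvalidated in microsomes, retest negatives by 24-hour feeding against empty-vector yeast, regardless of expression.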